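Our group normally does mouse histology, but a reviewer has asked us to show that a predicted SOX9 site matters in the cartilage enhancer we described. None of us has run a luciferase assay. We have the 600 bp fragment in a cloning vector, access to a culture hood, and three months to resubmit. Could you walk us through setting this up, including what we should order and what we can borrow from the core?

Compare the wild-type enhancer with a SOX9 site mutant, each with and without added SOX9. Three months is enough: allow four weeks for cloning, two for a pilot and three for experiments, leaving some slack.

Order a minimal-promoter firefly vector such as pGL4.23, a TK-Renilla plasmid to correct for transfection, a SOX9 expression plasmid and its empty vector, Lipofectamine 3000, a dual-luciferase kit, an endotoxin-free midiprep kit, and 24-well culture and white 96-well assay plates. Have the mutant enhancer synthesized, changing three or four core bases without creating a new motif. SOX9 often binds cartilage enhancers as a dimer, so look for an inverted partner site nearby and mutate both. Clone both versions upstream of the minimal promoter and sequence them, or pay the vendor to do it.

Ask the core for a luminometer, ideally with injectors, incubator space, culture training, a GFP plasmid and mycoplasma-free cells. I'd use 293T cells, which transfect easily, then confirm in chondrogenic ATDC5 cells. Request a Col2a1 enhancer reporter from a cartilage lab as your positive control.

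Transfect 24-well plates at about 70% confluence with 250 ng reporter, 10 ng Renilla and 100 ng SOX9 or empty expression plasmid per well. Include the enhancerless reporter and untransfected wells. After 24 to 48 hours, lyse in 100 µL passive lysis buffer and read 20 µL. Pilot with GFP and the positive control first, and store reconstituted firefly reagent in aliquots at -80°C.

Divide firefly by Renilla, average triplicate wells, and repeat on at least three separate days, counting each day as one replicate. Compare SOX9 induction of wild type and mutant with a paired t-test on the log fold changes. You're looking for induction that the mutation reduces.

If the control responds but your enhancer doesn't, add SOX5 and SOX6, which many cartilage enhancers need, or try primary mouse rib chondrocytes. If the reviewer also wants binding evidence, check published chondrocyte SOX9 ChIP-seq data.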